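A treatment that disturbs the making of a signal will seem to change whatever that signal represents. Screens against dormant malaria parasites, for instance, count those left in liver cells. At doses that harm the host cells, counts often rebound, possibly because sick cells cannot clear damaged parasites. A useful compound then looks inactive.

Raman microscopists meet a physical counterpart. The voltage that reorients a liquid crystal also bends the light differently, changing how much is collected from each depth. Unless they correct for it, they overstate differences between layers. In each field, a step between the event and the detector responds to treatment.

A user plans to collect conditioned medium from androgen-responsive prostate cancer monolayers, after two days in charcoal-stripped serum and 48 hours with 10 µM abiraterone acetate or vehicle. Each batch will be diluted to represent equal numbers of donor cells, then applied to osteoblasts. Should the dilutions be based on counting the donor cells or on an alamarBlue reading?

One option puts cellular metabolism between the cells and the number recorded, and a drug can speed or slow such a step without adding or removing a cell. Dye reduction is the counterpart of parasite clearance or light collection. If it accelerates, you will overestimate the treated donors, overdilute their medium, and perhaps report that they secrete less osteoblast-stimulating activity.

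We recommend counting. In this system, abiraterone acetate raises alamarBlue fluorescence dose-dependently while DNA and ATP stay unchanged or decline slightly. The mechanism is unproven, and drug-plus-dye blanks miss the effect because it requires cells. Unlike in the malaria screen, toxicity is no guide to the affected wells. Remove the medium, count the cells in each donor well, and dilute every batch to the same number of counted cells per millilitre.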